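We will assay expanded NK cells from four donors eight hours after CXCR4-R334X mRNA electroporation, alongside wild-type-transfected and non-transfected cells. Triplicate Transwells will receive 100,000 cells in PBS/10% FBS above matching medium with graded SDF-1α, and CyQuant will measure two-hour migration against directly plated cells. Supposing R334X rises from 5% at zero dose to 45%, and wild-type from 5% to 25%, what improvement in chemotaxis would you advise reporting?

Let's start with what puts a cell in the lower well. It could follow SDF-1α, wander through, or simply fall through, so we should ask whether R334X cells just cross membranes more readily. To explain the gap, that would have to contribute about 20 percentage points. Yet both transfected groups give 5% at zero dose, with the same membrane, electroporation and incubation. Serum is matched across the membrane too. Passive passage and basal motility therefore cannot account for the difference.

Could SDF-1α instead be speeding up random movement? That would still be a ligand-dependent response, and equal SDF-1α on both sides would measure it. But CXCR4 is an established chemotactic receptor, and this truncation impairs desensitisation and internalisation, so stronger migration up the gradient is much the likelier reading.

Now we subtract the background. R334X gives 45 minus 5, or 40 points, and wild-type gives 25 minus 5, or 20 points. Provided each group is normalised to its own directly plated cells, differences in cell number or CyQuant signal per cell largely cancel.

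We should report a twofold increase in net SDF-1α-induced migration over wild-type-transfected cells, 40% versus 20% of input, which is a gain of 20 percentage points. Alongside it we give the raw values, 45% versus 25% or 1.8-fold, and the SDF-1α concentration at which they were compared. We calculate the effect for each of the four donors and show the full dose curves, including non-transfected cells.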